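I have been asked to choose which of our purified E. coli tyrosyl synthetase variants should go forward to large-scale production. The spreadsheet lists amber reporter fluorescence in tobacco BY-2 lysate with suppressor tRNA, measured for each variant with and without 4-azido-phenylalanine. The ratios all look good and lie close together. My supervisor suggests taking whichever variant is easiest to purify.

I could end up scaling up a dead protein. Tobacco enzymes apparently load this analogue onto the suppressor themselves, which would give every variant a good ratio. The evidence is slim, so I'll check our lysate with replicate wells lacking only synthetase. After subtracting the blank, I'll rank variants by (variant signal − enzyme-free signal)/signal from an amber-free reporter. Only reproducible gains qualify. If everything, including the enzyme-free wells, approaches that reference, I'll lower the tRNA or analogue and titrate from zero enzyme before choosing.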